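How can a fly be harmed by an experiment that hasn't started? Geneticists use a drug-stabilised repressor to delay gene knockdown in neurons until adulthood. At 25 °C the brake slips, and damage done during development can pass for rapid adult degeneration. Whenever a blockade is presumed complete, the effects of what gets through are blamed on something else.

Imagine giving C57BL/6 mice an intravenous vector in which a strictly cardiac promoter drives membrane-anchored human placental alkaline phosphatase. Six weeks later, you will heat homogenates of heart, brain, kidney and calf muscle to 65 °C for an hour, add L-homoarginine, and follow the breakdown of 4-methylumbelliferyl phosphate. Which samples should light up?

This plan has a brake too. Heat and homoarginine restrain the mouse's own phosphatases, as the repressor restrains knockdown. Activity that gets through will be blamed on the vector, making a faithful promoter appear to stray.

Expect the heart to light up, and quite possibly the kidney. It is a particular fact about mouse kidney that its native activity can remain high after both treatments, although the enzyme responsible is uncertain. Run kidneys from several vehicle-injected mice alongside, and keep tissue for staining or reporter mRNA. Unless treated kidneys exceed those controls and the second readout agrees, call their signal probable background. Without the controls, report renal expression as unresolved.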